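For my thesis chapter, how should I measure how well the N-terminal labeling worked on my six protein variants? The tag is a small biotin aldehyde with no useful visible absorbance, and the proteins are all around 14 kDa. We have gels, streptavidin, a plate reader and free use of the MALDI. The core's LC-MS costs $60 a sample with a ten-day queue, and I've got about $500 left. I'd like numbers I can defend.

I'd use MALDI for all six variants, cross-check with a streptavidin gel shift, and spend $360 on one LC-MS run of each. That leaves enough for an unmodified control and one repeat.

A tag of a few hundred daltons should resolve at 14 kDa. Dialyze for 24 hours at 4 °C to remove transient adducts, then promptly desalt, spot with sinapinic acid and acquire in linear mode, with each unmodified variant alongside. Report singly modified peak area as a fraction of all forms, listing double additions separately, with the mean and standard deviation of three independent reactions. Watch for matrix adducts at about +206 and +224 Da, and switch matrix if they overlap your product.

For the gel, remove free biotin thoroughly. Boil the protein in sample buffer, cool it, add a two- to threefold molar excess of streptavidin tetramer, and run without reheating. Skip boiling if your linkage is reversible. Quantify loss of the free protein band against an equally loaded lane without streptavidin. Include a streptavidin-only lane, because its monomer runs near your proteins.

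Submit those same batches for LC-MS early and frozen, since some conjugates lose label within days even at 4 °C. Agreement within about ten percentage points is defensible, and the gel guards against ionization bias. I'd skip HABA, which gives only average biotin content.

Intact mass counts tags without locating them, so support the N-terminal assignment by digesting each variant and finding the shifted N-terminal peptide on the MALDI. If double additions survive dialysis, some single tags may be misplaced too, so check the other peptides, including those without lysine.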